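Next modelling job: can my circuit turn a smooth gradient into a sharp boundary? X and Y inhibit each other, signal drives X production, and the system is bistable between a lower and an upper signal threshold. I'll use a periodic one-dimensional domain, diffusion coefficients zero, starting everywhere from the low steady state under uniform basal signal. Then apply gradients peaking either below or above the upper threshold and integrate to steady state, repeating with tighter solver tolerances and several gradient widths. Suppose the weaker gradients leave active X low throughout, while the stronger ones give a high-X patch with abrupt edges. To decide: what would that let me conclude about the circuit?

With diffusion at zero, we have an independent switch at every position. Each starts low and stays low until its signal exceeds the upper threshold, where that branch disappears. Neighbours on either side of the crossing therefore settle on different branches, however smooth the gradient.

Could slow switching fool us? Near the threshold, the delay grows roughly as the inverse square root of the excess signal. A point 1% above takes on the order of ten relaxation times, and one 0.01% above takes about a hundred. Stopping early would slightly narrow the patch, but could hardly erase it, and we are integrating to steady state.

Could the edge be numerical? Its apparent width is one grid interval, but the jump in X is the finite gap between branches, which dwarfs solver error. Tighter tolerances check that, and changing the gradient width should move the edges while leaving them at the same signal value.

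So we can conclude that the circuit converts a smooth gradient into a sharp boundary through local bistability, with edges where the signal crosses the upper threshold. Weaker gradients leave X low even within the bistable range because we started low. This holds for our initial state and non-diffusing components, since diffusion could broaden and move the boundary.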